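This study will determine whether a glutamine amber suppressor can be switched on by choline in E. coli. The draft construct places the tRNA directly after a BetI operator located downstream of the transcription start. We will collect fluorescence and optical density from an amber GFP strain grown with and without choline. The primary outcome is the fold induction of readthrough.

Signal arises only when transcripts become functional tRNA, and a transcribed operator can prevent this despite host RNase P. Flat readings therefore would not establish failed induction.

We will insert a hammerhead ribozyme after the operator, cleaving immediately before the tRNA's first nucleotide, with no scar. We will compare induced and uninduced fluorescence per optical density for this construct, the draft and a cleavage-dead version, with a constitutive suppressor validating the reporter. Rescue is unproven for our promoter and will be attributed to cleavage only if the dead version fails. Native leaders remain untested.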